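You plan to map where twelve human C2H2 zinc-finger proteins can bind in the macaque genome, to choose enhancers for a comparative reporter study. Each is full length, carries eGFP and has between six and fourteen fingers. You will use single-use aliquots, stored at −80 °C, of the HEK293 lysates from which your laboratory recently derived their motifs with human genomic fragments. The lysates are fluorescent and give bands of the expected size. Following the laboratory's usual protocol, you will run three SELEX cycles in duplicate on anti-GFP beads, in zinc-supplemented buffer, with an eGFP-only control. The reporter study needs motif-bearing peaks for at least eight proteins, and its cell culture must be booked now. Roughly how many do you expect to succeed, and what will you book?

Fluorescence tells you that eGFP has folded, and a band of the right size tells you that the chain is intact. Neither shows that the zinc fingers can bind DNA, since oxidised or zinc-depleted protein could pass both tests. If that were all you had, I would expect substantial losses from twelve zinc-finger proteins.

But these same lysates recently yielded motifs from genomic fragments in your laboratory. That is direct evidence of binding activity, and it means the proteins that express badly or need a missing partner have already been filtered out. Single-use aliquots at −80 °C avoid repeated thawing, and the zinc-supplemented buffer gives little reason to expect new damage.

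A peak, in turn, is just DNA that survives the beads and amplifies well. Sticky fragments, PCR bias and DNA-binding proteins from the lysate can all produce one. Your eGFP control and duplicates should expose most of these, and you already know which motif each protein ought to enrich, so mistaking background for success is unlikely.

The real change is the genome. Macaque and human sequence are similar enough that most motifs will have plenty of matches, and the proteins will bind those matches whether or not they lie at orthologous positions. A protein with a long recognition site concentrated in a repeat family absent from macaques could lose its best targets, which might cost you one. Methylation differences should matter little once the library has been amplified. The remaining shared risk is a poor macaque library, which could hurt all twelve at once but is easy to catch early.

I expect about eleven proteins to give motif-bearing peaks, with ten to twelve the likely range, and I would book the cell culture for the full reporter study now, with room for all twelve. My one precaution would be to confirm the fragment size and complexity of the macaque input library before thawing the aliquots. I would put the chance of reaching at least eight at roughly 95 percent. That is a judgement, but it rests on repeating a working assay with the same protein preparations and closely related DNA.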